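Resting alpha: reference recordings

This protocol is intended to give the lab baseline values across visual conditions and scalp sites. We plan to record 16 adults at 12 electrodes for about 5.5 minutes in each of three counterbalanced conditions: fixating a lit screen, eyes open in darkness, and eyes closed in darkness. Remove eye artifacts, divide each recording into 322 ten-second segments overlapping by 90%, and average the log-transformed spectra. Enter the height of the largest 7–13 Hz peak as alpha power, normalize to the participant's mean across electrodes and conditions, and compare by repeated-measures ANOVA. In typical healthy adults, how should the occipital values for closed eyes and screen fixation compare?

Occipital alpha power should be clearly higher with eyes closed than during screen fixation. As a rough guide, expect a severalfold difference in linear peak power, or about 3–10 dB, with wide variation between people. After normalization, the eyes-closed occipital values should lie well above the participant's mean and the fixation values well below the eyes-closed ones.

This is classic alpha blocking. With little visual input, posterior cortical populations oscillate together at around 10 Hz, and looking at a lit screen desynchronizes them. The contrast is largest at occipital and parietal sites and smaller frontally. A few healthy adults have little alpha in any condition, but 16 participants should be ample to show the condition effect.

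The 90% overlap means that the 322 segments are far from independent, since each recording contains only about 33 non-overlapping ones. That would matter if segments were counted as replicates. Here they are averaged into one spectrum per electrode and condition, and the ANOVA uses participants as its units, so the overlap does not inflate significance. Normalization applies the same reference to all of a person's conditions and preserves their order.

Record the eyes-closed occipital value as the high end of the lab's reference range, with screen fixation as the suppressed comparison.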